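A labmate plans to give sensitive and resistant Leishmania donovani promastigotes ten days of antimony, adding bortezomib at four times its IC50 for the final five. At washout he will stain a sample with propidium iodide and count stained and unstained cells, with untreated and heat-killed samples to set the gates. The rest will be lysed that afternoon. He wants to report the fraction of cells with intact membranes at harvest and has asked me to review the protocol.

This regimen does cause trouble when staining is used to forecast recovery. A sensitive line can score well and mostly fail to regrow within three weeks, while a resistant line scores terribly and returns. But he is asking only about membrane integrity at harvest, which dye exclusion measures directly. Weeks of follow-up culture would add nothing to that answer. He should divide unstained cells by all cells counted in each sample and label the result as the membrane-intact fraction at washout. I would approve the protocol as written.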